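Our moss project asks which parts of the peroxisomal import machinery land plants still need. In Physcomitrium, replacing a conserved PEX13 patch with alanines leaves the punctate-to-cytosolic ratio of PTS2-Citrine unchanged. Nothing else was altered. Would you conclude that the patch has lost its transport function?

Not yet, because surplus PEX7, the reusable carrier, could conceal a real defect. Knock it down partially, finding by titration a low level at which wild-type moss still imports. The supporting evidence is limited and comes from yeast, so this calibration matters. Match PEX7 amounts between lines by immunoblot, then image again with a PTS1 control. A mutant-specific drop in PTS2 import alone means the patch is needed when carrier is scarce. At native expression, also compare organelle-pellet PEX7 with total PEX7, since enrichment in the mutant suggests trapping.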